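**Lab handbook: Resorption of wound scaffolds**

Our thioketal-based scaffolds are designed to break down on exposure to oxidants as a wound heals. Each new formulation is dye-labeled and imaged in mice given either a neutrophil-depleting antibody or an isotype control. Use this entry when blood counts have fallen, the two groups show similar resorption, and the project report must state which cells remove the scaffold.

1. Record the neutrophil contribution as unresolved, because a small surviving population may sustain resorption.
2. Count neutrophils in explants, because blood counts can overstate local depletion.
3. Compare gp91phox-deficient mice with matched controls. This matters most, because even cells that reach the scaffold then lack an oxidative burst.
4. Sample scaffolds after irradiation and stem cell transplantation, to see whether resorption waits for returning neutrophils.
5. If the deficiency blocks resorption and the timing agrees, report support for a key neutrophil role. Avoid claiming exclusivity, because both interventions affect other cells.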